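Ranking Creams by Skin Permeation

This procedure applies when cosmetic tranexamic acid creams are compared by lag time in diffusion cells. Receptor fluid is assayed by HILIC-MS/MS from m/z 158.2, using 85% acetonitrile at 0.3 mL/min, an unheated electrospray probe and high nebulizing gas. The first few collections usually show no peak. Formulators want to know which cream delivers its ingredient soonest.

1. Scan a standard on-column before accepting nondetects, because its acetonitrile adduct, m/z 199.3, may hold nearly all the signal.
2. Record both ions while varying nebulizer and LC flows. High settings can erase 158.2 despite increasing total signal.
3. If strong drying leaves the adduct dominant, use 199.3 → 95.1, which may quantify severalfold lower.
4. Fix settings and normalize to the labeled standard's adduct, because adduct formation varies.
5. Validate low spikes, since this matrix is untested.
6. Remeasure early collections before ranking, because false zeros distort lag times.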